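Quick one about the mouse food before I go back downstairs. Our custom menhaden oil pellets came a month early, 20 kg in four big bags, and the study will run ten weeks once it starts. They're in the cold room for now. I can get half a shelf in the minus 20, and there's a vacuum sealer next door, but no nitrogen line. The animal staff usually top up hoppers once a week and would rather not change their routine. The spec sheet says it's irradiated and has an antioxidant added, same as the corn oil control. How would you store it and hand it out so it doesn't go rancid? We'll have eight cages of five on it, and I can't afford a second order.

I'd vacuum seal it in weekly portions and get it into the minus 20 this week. Cold, dark and with little air, it should last through your study without nitrogen. The antioxidant helps, but fish oil oxidizes readily and irradiation gives that a head start.

Forty mice eating 3 to 4 g daily need about 1 kg a week, so fourteen packs of roughly 1.4 kg allow for waste and leave four spare. Open one big bag at a time, letting it warm while closed to avoid condensation. Repack in a clean hood with sterile scoops and bags the facility accepts, and stop the vacuum before it crushes the pellets. You'll need roughly 35 to 40 liters of space. If it won't all fit, keep the first few weeks' packs sealed and dark in the cold room.

The hopper is the weak point, so ask for complete replacement, because topping up leaves old pellets at the bottom. Ideally, staff replace the food on their usual day and you do a second change midweek, giving about 100 g per cage each time and checking that it lasts. Thaw each pack sealed, and reseal and refrigerate the remainder. If only weekly changes are possible, give about 200 g per cage and ask the manufacturer whether your formulation will tolerate seven days at room temperature. Handle the corn oil diet identically.

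Freeze a small sample of each diet now, at minus 80 if possible. You can also use the spare month to leave some pellets in an empty cage for four and seven days, then send them with a frozen sample for peroxide and anisidine values. That will tell you whether weekly changes are enough. Once you start, weigh food in and out to catch falling intake, and discard any pack that smells like paint or much fishier than it does today.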